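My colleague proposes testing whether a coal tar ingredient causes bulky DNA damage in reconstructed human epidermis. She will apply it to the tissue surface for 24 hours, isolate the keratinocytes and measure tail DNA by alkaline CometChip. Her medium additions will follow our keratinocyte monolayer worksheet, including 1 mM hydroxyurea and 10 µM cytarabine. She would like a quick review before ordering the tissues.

I would change the starting inhibitor concentrations to 0.25 mM hydroxyurea and 2.5 µM cytarabine. In bronchial epithelium at the air-liquid interface, the worksheet's recipe raises DNA damage in vehicle controls. A quarter of it keeps them around 20% tail DNA while still exposing benzo[a]pyrene damage. The reason for that susceptibility is unsettled, and epidermis may behave differently, so she should order enough extra tissues for this pilot.

1. Prepare basal medium with no inhibitors and with three hydroxyurea and cytarabine pairs: 0.125 mM with 1.25 µM, 0.25 mM with 2.5 µM, and 0.5 mM with 5 µM.

2. At each level, treat replicate tissues topically with vehicle or benzo[a]pyrene. A sensible first dose is 0.57 µg/cm², where bronchial cultures begin to respond, though skin may need a different amount.

3. Leave the inhibitors in place for the full 24 hours, so that repair intermediates accumulate as breaks.

4. Dissociate all tissues identically, assess cytotoxicity, and run the samples together on the chip.

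5. Compare each benzo[a]pyrene group with the vehicle group at the same inhibitor level. Using an inhibitor-free control for everything would count inhibitor damage as chemical damage.

6. Select a pair that clearly reveals the positive control, adds no cytotoxicity and does not drive vehicle values past 20–30% tail DNA. If none reveals it, revisit the positive control dose and inhibitor range before testing the ingredient.

She should not pick the inhibitor-free condition merely because its controls look best. In bronchial cultures, benzo[a]pyrene goes undetected that way, and a similar miss here could wrongly clear the ingredient.

I recommend approving the pilot now, then running the coal tar series at the selected pair with its own vehicle and positive controls.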